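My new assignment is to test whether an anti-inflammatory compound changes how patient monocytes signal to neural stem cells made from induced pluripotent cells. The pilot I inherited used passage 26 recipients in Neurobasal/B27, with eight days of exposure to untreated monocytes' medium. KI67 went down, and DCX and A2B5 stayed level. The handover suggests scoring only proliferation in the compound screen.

Neurobasal/B27 at passage 26 is what catches my eye. That base can obscure differentiation even as division slows, and so many passages can eliminate the A2B5 response. Scoring only KI67 could therefore miss a drug effect on fate. Before screening, I will repeat the pilot below passage 10 in KnockOut DMEM/F-12 with 2% B27, testing the same conditioned batch in Neurobasal/B27 too. Both get cell-free controls and a known inducer. The guidance comes from one embryonic line with healthy monocytes, so I need to verify it in ours.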